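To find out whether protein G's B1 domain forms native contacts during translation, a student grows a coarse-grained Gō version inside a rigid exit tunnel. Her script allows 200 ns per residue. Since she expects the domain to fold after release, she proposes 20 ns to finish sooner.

**Could this change increase the contacts she records?**

Yes. Residues may enter before earlier ones have diffused away, squeezing native partners together. This mechanism is inferred from sparse evidence.

**Why does folding after release not protect her?**

The chain must still move along the tunnel during synthesis, and that takes time.

**How should she decide?**

She should run about 40 independent trajectories per interval and compare mean contacts at each length, with uncertainties. She can adopt 20 ns if it matches 200 ns. Otherwise, she should check 200 against 2,000 ns.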